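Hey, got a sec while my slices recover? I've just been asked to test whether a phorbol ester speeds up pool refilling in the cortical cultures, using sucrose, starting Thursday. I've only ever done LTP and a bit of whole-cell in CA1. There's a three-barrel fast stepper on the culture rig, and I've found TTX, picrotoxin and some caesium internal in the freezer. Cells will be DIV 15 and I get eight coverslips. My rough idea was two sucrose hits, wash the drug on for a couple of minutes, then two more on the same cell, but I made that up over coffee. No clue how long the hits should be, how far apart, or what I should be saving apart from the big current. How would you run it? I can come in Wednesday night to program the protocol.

Your plan works. Use 0.5 M sucrose in external for 5 s, checking that the current falls to a plateau, and start the second hit 4 s after the first ends. Recovery should be partial then, leaving room to see acceleration. Run two baseline pairs 90 s apart, apply 1 µM PDBu for two minutes, and repeat.

Hold at −70 mV with your caesium internal, with 0.5 µM TTX and 100 µM picrotoxin in all external solutions. Load the barrels with control, sucrose and drug, in that order, so either side is one step from sucrose. On Wednesday, check with dye that the streams cover a whole dendritic field.

Save continuously at 10 kHz, including the stepper command and minis, whose frequency should rise if the drug is working. Program a 5 mV hyperpolarizing step about 100 ms before every hit, since sucrose itself can raise series resistance and shrink the second response. Compensate if stable, and drop cells whose resistance before the first hit drifts over 20% across pairs.

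Subtract the plateau, integrate each transient, and divide the second charge by the first. Treat this as relative recovery, checking that any resistance rise within pairs is similar with and without drug. Keep the absolute charges too, since PDBu can enlarge the first response and mask faster refilling in the ratio. Larger currents also lose more to the same resistance rise.

I'd use one coverslip for practice, four for drug and three for matched DMSO to measure rundown. Record one cell per treated coverslip, because washout is unreliable. If it looks promising, repeat in further cultures with gaps of 2 to 30 s to get a rate.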